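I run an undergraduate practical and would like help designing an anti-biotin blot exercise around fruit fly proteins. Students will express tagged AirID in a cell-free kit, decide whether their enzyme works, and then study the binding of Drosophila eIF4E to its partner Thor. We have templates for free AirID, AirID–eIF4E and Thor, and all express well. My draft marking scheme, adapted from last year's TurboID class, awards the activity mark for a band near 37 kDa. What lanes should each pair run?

Change the marking scheme first, because students who do everything correctly would lose that mark. TurboID and BioID put biotin on themselves, whereas functional free AirID is not expected to give a visible band. Award credit for labelling a target, using these reactions.

1. The activity lane contains AirID, ATP, biotin and an AviTag protein well away from 37 kDa. A band at the substrate's size earns the catalysis mark.
2. Its control omits AirID, revealing any labelling that the kit or substrate contributes.
3. The interaction lane contains AirID–eIF4E and Thor, held together for an hour at 26 °C before three hours with 500 nM biotin. Labelled Thor earns the proximity mark.
4. Two specificity lanes pair free AirID with Thor and the fusion with a non-binding protein. Both targets should remain near background.
5. A no-template lane identifies the extract's own biotinylated proteins.

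Have students confirm expression on a tag blot, and warn them that the eIF4E fusion may pick up biotin even though free AirID does not. Rehearse the exercise once, since these times are starting points for your protein pair.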